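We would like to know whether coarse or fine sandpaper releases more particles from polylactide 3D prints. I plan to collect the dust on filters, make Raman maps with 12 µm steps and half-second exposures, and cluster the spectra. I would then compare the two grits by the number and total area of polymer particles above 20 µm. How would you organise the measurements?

Count and size the dust from optical images of sparsely loaded filters. Quick maps miss polylactide particles and much of their area, presumably because the spectra are too weak to assign, and unequal losses could skew your comparison. Identify each particle by matching a roughly 20-second spectrum from near its centre to a library, recording failures as unidentified. The picture is mixed across labs, so try both methods on a few fields per grit. Keep mapping only if counts and outlines agree adequately for both, and otherwise compare the grits optically.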